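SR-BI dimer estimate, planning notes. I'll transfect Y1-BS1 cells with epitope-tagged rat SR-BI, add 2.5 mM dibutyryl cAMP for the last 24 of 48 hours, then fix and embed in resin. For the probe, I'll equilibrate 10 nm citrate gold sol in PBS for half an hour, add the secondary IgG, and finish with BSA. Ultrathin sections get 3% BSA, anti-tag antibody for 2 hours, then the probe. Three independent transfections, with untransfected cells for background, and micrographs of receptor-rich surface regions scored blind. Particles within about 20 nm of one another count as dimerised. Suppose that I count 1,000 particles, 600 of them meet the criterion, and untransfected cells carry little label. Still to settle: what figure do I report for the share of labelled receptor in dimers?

The step that worries me is putting bare gold into PBS. Citrate gold stays dispersed through charge repulsion, and roughly 150 mM salt screens that charge, causing aggregation within seconds to minutes. After half an hour, I'd expect extensive clumping, probably with a shift from red to purple or blue. IgG and BSA added afterwards will coat the clumps without separating them.

A surviving doublet or small cluster can then bind one receptor and meet your 20 nm criterion. This could account for most or all of your 600 particles. Clean untransfected cells don't exclude it, because antibody-coated clumps still bind specifically, and independent transfections would reproduce the same artefact.

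Even with a good probe, several secondaries can bind one primary, and crowded receptors can be neighbours by chance. Both could contribute appreciably in receptor-rich regions, though the aggregation alone undermines this estimate.

I wouldn't report any dimer share from this preparation. The 60% is only the proportion of gold particles with a close neighbour, and the true value can't be recovered from it. Remake the probe by adsorbing IgG in low-salt buffer at about pH 8.5 to 9, adding BSA, and only then transferring it to saline and removing aggregates, or buy a monodisperse conjugate. Check on a bare grid that it is overwhelmingly single particles. Then recount against a density-matched random distribution and a monomeric membrane protein with the same tag, and report the excess as receptor proximity consistent with dimers.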